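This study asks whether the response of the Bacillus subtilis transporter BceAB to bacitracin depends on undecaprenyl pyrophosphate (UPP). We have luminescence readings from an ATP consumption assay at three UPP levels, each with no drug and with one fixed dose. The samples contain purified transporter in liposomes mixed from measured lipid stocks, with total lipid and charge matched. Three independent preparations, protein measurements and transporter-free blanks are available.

The analysis will compare drug-induced activity directly across UPP levels.

That comparison can mislead when a target is depleted by overproducing an enzyme in living cells. Reporter output can then halve nonspecifically despite normal growth and viability. Such designs need a shift in the half-maximal dose that is absent for drugs binding other targets, preferably tested by accumulating the target too. Experience with that approach varies among laboratories, so anyone extending this work to cells should check it with those control drugs.

Here, UPP was set by mixing lipids. There is no overproduced enzyme and no cellular pathway to disturb, so the ordinary analysis applies.

1. Convert luminescence to ATP consumed using standards, and subtract the matching blank.
2. Divide by reaction time and the amount of incorporated transporter.
3. Subtract the drug-free rate from the bacitracin rate at each UPP level.
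4. Compare these differences by analysis of variance, with preparation as a block, and report confidence intervals.

A smaller response with less UPP will be read as UPP dependence in these liposomes.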